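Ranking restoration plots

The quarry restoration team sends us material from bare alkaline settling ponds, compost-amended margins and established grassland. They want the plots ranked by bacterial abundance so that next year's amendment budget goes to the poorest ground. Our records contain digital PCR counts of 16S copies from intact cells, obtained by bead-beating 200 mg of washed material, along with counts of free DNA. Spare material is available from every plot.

Establish recovery before ranking. Solids can sacrifice more DNA during lysis than their attached cells add, making pond sediment look falsely barren. Experience elsewhere is inconsistent, so check each material.

1. Spike replicates with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each, and wait 15 minutes. Whole cells reveal losses that free DNA cannot.
2. Wash three times in 0.12 M sodium phosphate (pH 8), spinning at 500×g for 10 minutes at 4 °C. Detached cells stay suspended.
3. Spin the pooled washes cold at 10,000×g for 30 minutes to separate cells from free DNA.
4. Lyse pellet alone, solids alone and both together. Keep buffers identical to isolate the effect of solids.
5. Assay each spike's single-copy target in both DNA fractions to reveal crossover, diluting to detect inhibition. Percent recovery equals 100 × copies/µL of eluate × elution volume ÷ copies added.
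6. Exclude or separately extract solids wherever they lower recovery. This decision matters most, and sediment may need the opposite choice from soil or compost.
7. Confirm against native 16S yields, because spikes probably detach more easily. Then re-extract and rank, withholding judgement where recovery differences could explain the order.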